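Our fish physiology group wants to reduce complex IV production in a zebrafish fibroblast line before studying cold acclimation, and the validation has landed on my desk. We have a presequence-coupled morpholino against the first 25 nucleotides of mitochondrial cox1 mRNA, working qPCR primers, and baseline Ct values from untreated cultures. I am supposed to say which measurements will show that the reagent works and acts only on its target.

My instinct is to require less protein with unchanged RNA, since morpholinos only bind. That criterion could reject a good reagent. In human cultures, blocking COX1 this way can cause a fast, deep loss of its mRNA. The evidence comes from a single line, so I need to find out what fish cells do. Isolated mitochondria offer no shortcut, because silencing there leaves the RNA in place.

1. I will titrate from about 2 µM conjugate, with an endosomal delivery reagent.
2. I will label new mitochondrial proteins under emetine. Going by human cells, synthesis should drop within three hours, while a blot could take days to change.
3. I will collect RNA at 4, 24, 48 and 72 hours, judging specificity by 48 because other messages may sag later. I will calculate 2^(−ΔΔCt) against a nuclear reference and several untargeted mitochondrial RNAs, and measure mitochondrial DNA. A fall against both reference types with stable DNA means selective loss.
4. I will order a morpholino binding roughly 200 nucleotides in and verify that it spares translation. I expect it to spare the RNA too. A scrambled oligo cannot separate binding from blocking.
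5. I will give thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal oligo would suggest that abundance depends on translation, and the combination may deepen it. However, such drugs lower, raise or fail to change COX1 mRNA in different labs, for unknown reasons, so a negative result would not make the morpholino effect an artifact.
6. If we examine ribosome-bound RNA, I will harvest early and divide its fold change by that of the input.

Should the RNA stay flat while synthesis drops selectively, the reagent still passes. Each later target gets its own workup, and I will not claim degradation without measuring half-life.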